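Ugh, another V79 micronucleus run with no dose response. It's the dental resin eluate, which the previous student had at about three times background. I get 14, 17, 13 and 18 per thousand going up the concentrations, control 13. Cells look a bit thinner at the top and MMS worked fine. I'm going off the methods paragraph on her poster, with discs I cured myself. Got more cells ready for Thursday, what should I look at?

My bet is that your discs are better cured than hers, so the eluate is weaker. Micronuclei from these materials come largely from leached monomers such as TEGDMA and HEMA, and release depends heavily on details that posters leave out. With MMS working and a normal background, I'd look at the discs before the cells.

Before Thursday, try to get her notebook or ask her about the product, lamp, curing time, disc thickness and whether she cured under a Mylar strip. An uncovered surface keeps its monomer-rich, oxygen-inhibited layer, whereas covering, polishing, rinsing or storing the discs reduces what comes out. Ask about extraction too, because more medium per disc or an older eluate is the next likeliest difference.

If you can't find out, make three sets on Wednesday: your usual discs, discs cured uncovered for half the time, and uncured material. Extract them straight away at about 3 cm² per mL in complete medium for 24 hours at 37 °C, capped and dark, alongside a medium blank. Use the eluates fresh, testing neat, half, quarter and eighth strength, and take the uncured one down to about a hundredth because it may be very toxic.

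The other candidate is timing, since these monomers delay the cell cycle and a short treatment or early harvest can miss them. Treat for 24 hours without S9, and give a spare set about 20 hours of recovery. Count cells at dosing and harvest, aiming for roughly 50 to 60% cytotoxicity by relative increase in cell count, as "a bit thinner" could be well short of that. If you have TEGDMA, include it at about 0.25, 0.5 and 1 mM.

To save scoring, read the controls and highest usable concentrations first. If only the undercured or uncured material responds, curing probably explains the discrepancy, and your negative for properly cured resin is worth reporting. If only TEGDMA responds, check the resin's formulation and lot, and measure monomer release by HPLC.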